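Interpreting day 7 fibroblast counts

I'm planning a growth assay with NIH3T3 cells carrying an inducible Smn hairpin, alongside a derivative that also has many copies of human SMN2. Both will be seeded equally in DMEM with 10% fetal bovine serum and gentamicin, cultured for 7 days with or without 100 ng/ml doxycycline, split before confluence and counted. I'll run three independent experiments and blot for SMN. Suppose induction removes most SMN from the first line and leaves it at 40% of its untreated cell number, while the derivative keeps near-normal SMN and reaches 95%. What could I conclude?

The weight of this experiment rests on the derivative, so start with what it rules out. Doxycycline can slow growth by inhibiting mitochondrial translation, and a hairpin can silence unintended targets. Either would have to cost more than half the final cell number to explain your result. That is unlikely for doxycycline at 100 ng/ml, and the derivative gets the same drug and hairpin while losing only 5%.

That argument would weaken if the derivative had stopped expressing the hairpin, since an antibody recognising both species would show near-normal SMN either way. It would take an almost complete loss of induction, and there is no particular reason to expect that. Many copies of SMN2 can readily supply enough full-length protein, even though most of its transcripts skip exon 7. Mouse-specific Smn RT-qPCR would confirm induction if the derivative hasn't already been characterised.

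I also considered the gentamicin, because aminoglycosides can promote stop-codon readthrough and stabilise the truncated SMN2 product. At routine culture concentrations the contribution should be small. Even if it added some functional SMN, the rescue would still be due to SMN.

You could conclude that SMN depletion reduces the expansion of these fibroblasts and that human SMN2 at high copy number almost fully compensates, which is strong evidence that the defect is on-target. Provided the counts are corrected for split ratios, 40% corresponds to about 1.3 fewer population doublings over the week, against less than 0.1 in the derivative. The deficit may be concentrated in the later days, since existing SMN takes time to disappear. Counts alone won't distinguish slower division from arrest or increased death, so describe it as reduced net growth, and add EdU labelling and a death marker if you want the mechanism.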